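A fluorescent reporter aimed at the endoplasmic reticulum is meant to show which root cells have a gene switched on. With mCherry, some protein can stay free and slip into adjoining cells, which glow without having made it. Botanists therefore credit only cells whose reticulum is clearly lit.

In living worms, a fluorescent antibody fragment marks receptors on the cell surface, then accompanies them inside. The swallowed label probably provides much of the brightness, so surface receptor is overestimated. In both cases, the signal endures after leaving the setting it was supposed to describe.

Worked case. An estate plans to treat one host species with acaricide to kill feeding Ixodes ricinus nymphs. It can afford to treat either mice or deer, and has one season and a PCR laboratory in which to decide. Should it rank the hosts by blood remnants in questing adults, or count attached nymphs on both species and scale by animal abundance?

The first option treats a lasting residue as evidence about one particular stage. Like the antibody carried into the cell, host DNA can be carried onward into a later stage of the tick. Like the glowing neighbour, the nymph then gets credit for something acquired elsewhere. If mice mainly feed larvae, their importance to nymphs will be inflated, and the estate may treat the wrong animal. Unlike a root cell, though, an extract has no pattern that reveals the signal's origin.

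Larval host DNA can last through two molts and be the only host found in an adult. Two hosts may likewise be two real meals. Choose the counts of attached nymphs. Record any adult detections as "larval or nymphal meal, stage unresolved", however strong the signal. Since laboratories disagree about the extent of carryover, check it in adults reared on two distinguishable bloods before letting such data guide treatment.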